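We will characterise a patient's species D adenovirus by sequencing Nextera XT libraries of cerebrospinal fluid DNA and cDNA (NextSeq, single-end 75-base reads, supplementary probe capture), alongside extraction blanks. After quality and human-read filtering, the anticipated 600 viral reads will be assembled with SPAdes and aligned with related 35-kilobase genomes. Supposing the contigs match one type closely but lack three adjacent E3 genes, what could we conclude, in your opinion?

Let's ask what an intact genome would look like in these data. Six hundred reads of 75 bases give us 45 kilobases, or about 1.3-fold coverage. Even with random sampling, roughly 28% of positions get no read. SPAdes also needs substantial overlaps, so we would get short contigs with much of the genome absent. PCR duplicates, tagmentation bias and uneven transcript abundance make that worse. Three genes could easily be missing from the contigs of a complete virus.

The raw reads tell us more. We expect about 17 per kilobase, so roughly 20 to 50 across three E3 genes. Finding none would be striking under uniform sampling, but our reads may come from far fewer independent molecules, clustered by capture and amplification. We would need to compare that gap with the others, particularly those in essential genes.

We also only see sequence that we recover and recognise. Species D adenoviruses recombine readily, and their three adjacent E3 CR1 genes are highly variable. A virus can match one type elsewhere while carrying another type's E3 block, whose reads may escape capture or fail to align. That would give us the same gap with every gene present. Clean extraction blanks argue against contamination but test neither explanation.

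We could therefore conclude that species D adenovirus sequence is present and resembles that type in the recovered regions, with E3 unresolved. Missed or divergent sequence is likelier than a deletion, and even the type is provisional without penton, hexon and fibre coverage. We should map deduplicated reads against diverse species D genomes, search unassigned reads by translation, and look for reads spanning a deletion junction. The deciding test is PCR on the DNA from conserved flanks, followed by sequencing, since splicing in cDNA can mimic a junction. A deletion gives a shortened product joining the flanks, whereas an intact or replaced region gives roughly full length.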